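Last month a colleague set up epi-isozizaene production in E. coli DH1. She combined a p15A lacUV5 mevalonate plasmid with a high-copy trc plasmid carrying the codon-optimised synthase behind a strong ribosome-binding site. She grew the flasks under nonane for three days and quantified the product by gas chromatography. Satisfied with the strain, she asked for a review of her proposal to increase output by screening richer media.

The media screen should wait, because this construct may still make too little synthase. Unused farnesyl diphosphate inhibits mevalonate kinase, and richer broth is unlikely to cure that. She should reclone the synthase under T7 on a ColE1-type vector and leave the moderate upstream plasmid alone. She must also change to DH1(DE3), since her present host lacks T7 RNA polymerase. For this enzyme, roughly three times the titre is a reasonable expectation, though it does not carry over to every synthase. Running her trc plasmid in the same new host will check it.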